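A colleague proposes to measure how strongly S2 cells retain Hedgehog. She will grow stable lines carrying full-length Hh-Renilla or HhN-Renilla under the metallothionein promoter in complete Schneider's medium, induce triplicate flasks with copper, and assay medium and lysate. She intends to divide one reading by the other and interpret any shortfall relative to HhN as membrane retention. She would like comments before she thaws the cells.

The essential change is to supplement both lines with cholesterol. Without it, self-cleavage of the overexpressed full-length fusion is limited by cholesterol supply. Adding concentrate increases the cleavage and secretion of that fusion but gives no increase in HhN secretion. As written, the plan would sacrifice mature protein and widen the very difference she wants to interpret.

I recommend this procedure.

1. Prepare complete Schneider's with Gibco cholesterol concentrate at 1×, using 4 µL of the 250× stock per mL.
2. Culture both lines in it for five days. It is not known whether this improves on adding it at induction, so this is the step to drop if time is short.
3. Change to fresh medium containing 1× cholesterol and 100 µM copper sulfate, and harvest after 36 hours.
4. Measure both compartments and compute R = medium activity/lysate activity.
5. Blot the full-length lysates, because supplementation need not remove all precursor. The processed fusion is the lower band, around 56 kDa. Compute f = processed/(processed + precursor).
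6. Should she wish to optimize the dose, compare 0, 0.5×, 1× and 2×. Take the lowest at which f levels off and the cells remain healthy, and apply it to both lines.
7. As her question concerns how Hh is held and released, run carrier-only flasks beside untreated ones. A rise with carrier would mean she cannot assign the entire gain from the concentrate to cleavage.

The interpretation also needs revising. Luminescent precursor enlarges the lysate reading, so a small R does not by itself show that the anchor is holding Hh back. Nor is HhN a standard for unhindered secretion, since it collects in the endoplasmic reticulum and Golgi in S2 cells. It should be presented as a separate measurement.

She should go ahead with supplemented cultures. If the blots show essentially no precursor, she should report R. Otherwise, she should report R/f as release relative to mature cellular Hh, treating the two forms as equally luminescent.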